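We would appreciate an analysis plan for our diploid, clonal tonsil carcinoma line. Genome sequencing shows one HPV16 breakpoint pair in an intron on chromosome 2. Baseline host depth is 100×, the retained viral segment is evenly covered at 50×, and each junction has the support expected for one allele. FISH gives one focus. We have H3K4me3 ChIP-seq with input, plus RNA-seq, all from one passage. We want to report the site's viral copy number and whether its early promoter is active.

You can attribute the viral signal directly to this insertion, because your depths show a single copy.

1. Record the calculation. Copies per cell equal ploidy × viral depth / baseline host depth, so you have 2 × 50 / 100 = 1. Both junctions are present at the level of one allele, which places that copy on chromosome 2.

In a multicopy line, I would pause here. A virus-only tandem array can coexist with a mapped virus-host array, escaping shallow sequencing and merging into the same FISH focus. The copies then need dividing by single-cutter Southern blotting and fiber-FISH. Your deep, even coverage leaves no extra copies for such an array, so those experiments are unnecessary.

2. Build a reference containing the integrated allele. Join the retained viral segment to its two flanks in the observed orientation, and check that genomic reads align cleanly across both boundaries. Note which viral genes are interrupted or missing.

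3. Align the ChIP and input reads with identical filters. Keep only one representation of the viral sequence in the reference, so that its reads are not discarded as mapping to several places.

4. Normalize for library size and calculate ChIP/input around the early promoter. Compare it with known active promoters and inactive regions in the same samples, and check agreement between replicates. With one viral template per cell, this enrichment describes your site.

5. Quantify E6/E7 RNA and look for virus-host fusion transcripts with a splice-aware aligner. Expect that the RNA junction may differ from the DNA breakpoint, since viral transcripts often splice into downstream host sequence.

6. Report one integrated HPV16 copy at the chromosome 2 site, giving the breakpoints and passage. If the promoter carries H3K4me3 and E6/E7 transcripts are present, describe the insertion as transcriptionally active.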